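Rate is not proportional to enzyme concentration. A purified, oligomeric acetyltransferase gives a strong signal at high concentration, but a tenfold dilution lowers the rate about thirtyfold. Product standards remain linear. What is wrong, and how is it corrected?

The likeliest explanation is that the active oligomer dissociates on dilution, although loss of enzyme to surfaces looks much the same. Linear product standards make a detection problem unlikely.

1. If the oligomer dissociates, specific activity rises with concentration towards a plateau, and diluted enzyme often loses activity as it stands. Keep the stock concentrated, dilute it immediately before use, and try 5 to 10% glycerol, a different salt concentration, or preincubation with the acceptor substrate, which may stabilize the assembly.

2. If enzyme adsorbs to tubes and wells, a roughly fixed loss takes a larger share of dilute samples. Use low-binding plastic, minimize transfers, and include 0.01% Tween 20 or 0.1 mg/mL BSA in both diluent and assay. Detergent is preferable with thiol detection because BSA adds background.

3. If the stock supplies a stabilizer or activator, such as salt or reductant, that component is being diluted too. Make up every reaction to the same volume of storage buffer.

4. If rates come from a single endpoint, a lag or an oversubtracted blank can depress the low values disproportionately. Record progress curves, use their linear portions, and subtract a matched blank without enzyme.

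To distinguish these in one experiment, run a twofold enzyme series with matched buffer, with and without detergent, both immediately and 30 minutes after dilution. Plot rate divided by enzyme concentration against enzyme concentration. Rescue by detergent points to adsorption, while rescue by buffer matching alone identifies carryover. A persistent decline suggests dissociation, which you can confirm by mass photometry or size exclusion at several concentrations.

For kinetics, work where specific activity is constant and substrate consumption stays below 10%. If that range is too fast to measure, shorten the reaction with a timed quench. If no plateau is reachable, use one enzyme concentration throughout and report the constants as apparent, stating that concentration.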